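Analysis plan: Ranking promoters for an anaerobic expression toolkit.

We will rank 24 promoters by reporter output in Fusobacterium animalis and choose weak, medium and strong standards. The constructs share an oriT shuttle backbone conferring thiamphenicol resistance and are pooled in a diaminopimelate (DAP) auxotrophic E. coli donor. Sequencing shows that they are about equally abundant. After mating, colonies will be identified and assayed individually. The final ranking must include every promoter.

The ranking depends first on recovering every construct. Untreated recipients yield only 10^-8 to 10^-7 transconjugants per cell, so a small mating would lose promoters by chance.

For 95% probability of complete recovery, we need about k × ln(20k) independent transconjugants, or 148 for k = 24. That requires roughly 1.5 to 15 billion untreated recipients. We will budget above the upper figure to allow for siblings and residual unevenness.

Recipients alone will receive 12% (vol/vol) ethanol for 15 minutes and be washed before mixing. This may raise efficiency about fourfold, whereas a 42°C shock may add nothing. Cells will mate anaerobically on Columbia agar with hemin, menadione and 300 µM DAP at 37°C for 18 to 20 hours. Selection will use 5 µg/mL thiamphenicol without DAP.

Because support for ethanol is limited to one strain, we will first compare ethanol, heat and no treatment in replicate split cultures. We will record survival, efficiency and total transconjugants, and choose by total yield.

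Promoters will be ranked by mean reporter signal per unit biomass in genotyped clones. Missing constructs will be mated again and will never be scored as inactive.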